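How much does a negative result tell you? Yeast with partly restored wall chitin can escape growth inhibition by the dye calcofluor on rich medium, and so look unrestored. The same dose exposes them on buffered synthetic medium, possibly because they build more chitin there.

An antibody that identifies a receptor variant on donor blood cells can barely stain engineered cells carrying that very variant, probably because their receptors are sparse. Both tests suit strong signals and misclassify faint ones.

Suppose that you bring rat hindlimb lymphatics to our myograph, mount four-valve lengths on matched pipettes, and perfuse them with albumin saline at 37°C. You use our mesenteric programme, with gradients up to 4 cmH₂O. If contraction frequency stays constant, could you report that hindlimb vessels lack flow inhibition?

A preset from another specimen may fall short of what yours needs, leaving a real capacity unseen. Our programme is the standard stain, and your long vessel may be the dim cell. You could report a regional difference that really comes from length.

Healthy rat mesenteric segments with three or four valves seldom respond on this programme, probably for want of shear. Most respond if cut to two valves or given 1 mM luminal L-arginine. We cannot promise that for hindlimb vessels, so try both, alongside two-valve mesenteric controls, before claiming absence. If you then block nitric oxide synthesis with 100 µM L-NAME, use separate, unsupplemented vessels, because arginine often lets inhibition survive the drug.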